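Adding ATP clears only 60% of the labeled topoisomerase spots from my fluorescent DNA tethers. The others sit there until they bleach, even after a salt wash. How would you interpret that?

My first reading is that about 60% of the enzyme cycles and releases, while the rest is inactive or stuck to the surface. Salt resistance alone doesn't establish a real intermediate. Assuming a type II enzyme, I'd consider these in order:

- Protein may be adsorbed or aggregated near the tether. Check DNA-free positions and whether persistent spots are brighter or bleach in extra steps. Fresh passivation, less protein and a hard spin or gel filtration should help.
- Enzyme may be covalently trapped at damaged DNA, particularly with an illuminated intercalating dye. Use fresh DNA, less dye and an oxygen scavenger, and compare with a previously unilluminated field.
- Closed clamps may remain around the DNA, which resists salt if there is no free end to slide off. Chase with fresh 1 mM ATP, 5 to 10 mM magnesium and a regeneration system.

The quickest test is to digest the tethers with nuclease after the salt wash. Spots that remain when the DNA goes are on the surface. In another lane, try 0.1% SDS and confirm that the tethers survive, since it removes noncovalent clamps but leaves covalently attached protein. SDS can itself trap cleavage complexes, so treat that fraction as an upper limit.

Use sparse snapshots and a matched wash without ATP, because some of your 60% may be bleaching or ordinary dissociation. If the stubborn fraction persists, compare another prep by plasmid relaxation.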